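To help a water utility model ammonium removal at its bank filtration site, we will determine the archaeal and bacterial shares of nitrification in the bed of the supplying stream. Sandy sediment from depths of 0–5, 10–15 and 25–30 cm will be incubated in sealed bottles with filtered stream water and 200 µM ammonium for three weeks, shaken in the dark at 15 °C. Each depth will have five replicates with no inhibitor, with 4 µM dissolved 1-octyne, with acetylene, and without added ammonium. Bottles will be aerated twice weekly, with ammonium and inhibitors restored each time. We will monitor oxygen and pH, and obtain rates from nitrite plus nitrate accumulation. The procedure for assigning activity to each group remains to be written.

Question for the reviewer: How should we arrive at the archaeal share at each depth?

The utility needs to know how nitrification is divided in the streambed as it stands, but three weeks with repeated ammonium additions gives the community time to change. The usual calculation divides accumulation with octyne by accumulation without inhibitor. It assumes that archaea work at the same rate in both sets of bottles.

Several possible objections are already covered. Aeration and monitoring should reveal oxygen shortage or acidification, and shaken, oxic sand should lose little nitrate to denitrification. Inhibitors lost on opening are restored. But does restoring octyne mean that it actually stops the bacteria in this sand? It is volatile and hydrophobic, so cells on the grains may see less than the nominal dose, and communities may differ in sensitivity. Any surviving bacterial activity would be counted as archaeal. If archaea did 5 percent of the work and a third of bacterial activity survived, the ratio would read about 37 percent. Inhibition that varied with depth could also create a false trend, and neither acetylene nor close replicates would expose it.

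I would therefore quantify bacterial and archaeal amoA genes at the start and end of every treatment at each depth. Bacterial growth alongside nitrate production under octyne would indicate incomplete inhibition. Where bacteria multiply without inhibitor but not with octyne, use the acetylene-corrected ratio, taking early slopes to limit the effect of community change. Elsewhere, fit the product curves and gene counts together, with surviving bacterial activity as an unknown. If the data cannot constrain it, give the utility the octyne-resistant fraction only as an upper bound on the archaeal share.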